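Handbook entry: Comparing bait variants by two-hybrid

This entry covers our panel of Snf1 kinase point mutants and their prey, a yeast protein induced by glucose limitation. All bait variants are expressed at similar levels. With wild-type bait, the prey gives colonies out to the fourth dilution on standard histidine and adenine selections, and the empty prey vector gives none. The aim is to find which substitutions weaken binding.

Most people would reach for standard dropout plates, and they suit this panel.

1. Check the wild-type pair first. MG-132 agar is for signals lost because the proteasome rapidly removes a partner. This pair already signals strongly without it, so degradation is not hiding the interaction.
2. Spot tenfold dilutions on drug-free plates, with wild-type and empty-vector controls on each, so that comparisons share the same agar.
3. Score after three days at 30°C. Flag variants that lag only under selection, because poor growth everywhere says little about binding.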